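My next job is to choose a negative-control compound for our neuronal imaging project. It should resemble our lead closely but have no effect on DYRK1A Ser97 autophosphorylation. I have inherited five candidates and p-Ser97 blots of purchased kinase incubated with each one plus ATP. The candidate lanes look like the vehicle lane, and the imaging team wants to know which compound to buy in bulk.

I can't call anything inactive until I know the reaction occurred in those tubes. Purchased kinase is mature, and Ser97 gets its phosphate during folding, so even a strong inhibitor could leave that band unchanged. Removing the phosphate first wouldn't help, as mature enzyme essentially never puts it back.

I'll repeat the comparison using Y319E expressed in E. coli at 6 °C, from a cold-shock vector with 1 mM IPTG for 24 hours, and purified cold. The temperature holds the baseline down, and the mutation replaces the activation-loop phosphorylation that apparently permits the reaction. I need both, because cold-grown wild type gains no p-Ser97. Y319D is an alternative, but acidic Tyr321 mutants aggregate.

After compound preincubation, I'll give it 100 µM ATP for two hours at 37 °C and calculate (compound − no ATP)/(vehicle − no ATP). Provided the denominator is clearly positive and our lead inhibits, I want a candidate that stays near one across our working concentrations. As the mutant may miss some folding behaviour, I'll also test wild type in cells, dosing before induction, before we order.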